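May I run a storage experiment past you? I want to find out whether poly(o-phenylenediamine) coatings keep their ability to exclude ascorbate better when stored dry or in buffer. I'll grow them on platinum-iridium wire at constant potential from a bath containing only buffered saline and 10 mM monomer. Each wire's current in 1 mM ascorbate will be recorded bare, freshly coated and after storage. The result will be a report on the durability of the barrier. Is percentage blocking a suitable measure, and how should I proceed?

Yes, percentage blocking suits this job, and you can keep your bath.

There is a similar-looking job in which it misleads. When glucose oxidase is trapped in this polymer during growth, 10 mM monomer gives about 50-fold less glucose sensitivity than 300 mM, although both films stop over 99% of the ascorbate current. Results differ between labs, so people making those sensors should start at 300 mM and check their own alternative by glucose slope and the ratio of ascorbate to glucose current.

Your bath contains no enzyme, and your report concerns the barrier itself. There is no glucose signal to lose, whatever causes that loss in sensors. Ascorbate current directly measures the property you care about.

1. Prepare several matching wires for each storage condition. Record each bare wire's steady current in 1 mM ascorbate and subtract its background in buffer.

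2. Coat all the wires with the same bath composition, potential and growth time, then rinse them.

3. Repeat the ascorbate measurement at the same detection potential, temperature and stirring. Use freshly made ascorbate, since it oxidizes on standing.

4. Calculate percentage blocking as 100 × (1 − coated current ÷ bare current). This gives you each film's own starting value.

5. Assign the wires at random to dry or wet storage, keeping the duration and temperature equal.

6. Measure them again and calculate each wire's change in blocking. Report the remaining currents too, because a sizeable rise in leakage can look small when written as a percentage near 100.

7. Compare the average change between storage conditions against the scatter within each group.

Go ahead at 10 mM, and recommend whichever storage condition preserves blocking better. If they can't be distinguished, use the more convenient one.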